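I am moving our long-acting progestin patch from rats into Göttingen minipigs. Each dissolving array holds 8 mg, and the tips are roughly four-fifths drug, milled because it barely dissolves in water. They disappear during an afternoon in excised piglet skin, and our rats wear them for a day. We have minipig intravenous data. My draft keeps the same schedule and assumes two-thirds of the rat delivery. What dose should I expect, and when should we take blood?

Plasma exposure after removal comes only from drug left in the animal, and tips still joined to the backing are pulled out. Yours may need days to separate in living minipig skin, plausibly because water is limited. Your projection could therefore be more than twentyfold too high.

First, pilot the finished patch and dressing at 24 hours, 48 hours and one longer duration. Check insertion in vivo if you can. Inspect each used patch for tips, and measure drug on the patch, dressing and skin wipes.

Draw blood just before removal, closely afterward, daily for a week and then weekly. A prompt disappearance suggests little depot. Carry forward the shortest tolerated duration that leaves no tips, brings residual drug to a plateau and sustains exposure.

Calculate absorbed dose as intravenous dose × patch AUC / intravenous AUC, where AUC is the area under the plasma curve. Subtracting residual from 8 mg gives only a ceiling.

Supporting evidence is limited, so until your pilot reports, make the assay cover delivery from below 1% to about 60%.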